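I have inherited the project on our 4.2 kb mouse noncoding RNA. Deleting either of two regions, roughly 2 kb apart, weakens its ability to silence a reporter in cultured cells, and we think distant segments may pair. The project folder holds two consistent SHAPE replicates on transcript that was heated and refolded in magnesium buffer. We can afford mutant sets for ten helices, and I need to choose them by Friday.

My first impulse is to pick unreactive helices from the SHAPE-directed model. But those reactivities describe the dominant refolded form. A silencing contact that needs nuclear proteins, or closes only briefly, could be open in that tube and penalized by the software. Sampling more structures or nudging the parameters leaves that penalty largely intact.

So I will fold all 4.2 kb twice, with SHAPE and with thermodynamics alone, setting no distance limit and sampling suboptimal structures for each. I will take four shared long-range helices, three SHAPE-only and three thermodynamics-only, ranked by pairing probability within each class. The last three keep their places even if a strand is reactive or sits in a local hairpin. This split is untested and I have no false-positive rate, so I will record how each class fares.

Each helix gets two disruptive single mutants and a compensatory double. With silencing expressed as a fraction of wild type, I will count a pairing as supported if the double clearly exceeds both singles and their product.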